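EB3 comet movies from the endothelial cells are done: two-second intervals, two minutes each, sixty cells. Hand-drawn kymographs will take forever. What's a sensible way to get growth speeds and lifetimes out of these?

Use the plus-end tracking in u-track (formerly plusTipTracker), which batch processes movies and reports growth speeds and lifetimes. Without MATLAB, use TrackMate in Fiji with the LoG detector and Kalman tracker.

Tune on three or four cells, then fix the settings for all sixty. Comets typically move 0.3 to 0.8 µm in two seconds, so start with a search radius near 1 µm, gaps of one or two frames and a minimum track length of four frames. Check the overlays and compare against a few kymographs, since broken tracks shorten lifetimes.

Exclude tracks touching the first or last frame from lifetime estimates, take medians per cell, and run statistics across independent experiments.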